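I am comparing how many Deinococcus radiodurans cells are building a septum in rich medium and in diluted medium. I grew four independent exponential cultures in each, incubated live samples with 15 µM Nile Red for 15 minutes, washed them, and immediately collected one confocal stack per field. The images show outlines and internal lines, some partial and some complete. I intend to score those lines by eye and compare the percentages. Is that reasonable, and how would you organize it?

The usual approach is to count visible septa, and its weakness is that any septum the dye misses gets scored as absent. That matters when live D. radiodurans is pulsed for about half an hour with the wall probe BADA. The periphery turns green while growing septa stay essentially unlabeled, so a membrane counterstain is needed to see them. Your dye, however, is Nile Red, which diffuses through membranes and reveals all septa. You can score your images as you intended.

1. Have a colleague rename the files so that you do not know the medium while scoring.
2. Define the counting unit. Treat each compartment bounded by a complete septum as a cell, so that a pair contributes two cells and a completed tetrad contributes four.
3. Define a positive cell as one with a new partition that extends inward but has not closed. The finished wall shared with its sister does not count as new ingrowth.
4. Scroll through the whole stack for each cell, since a partial septum can look closed or absent in a single plane. Exclude cells that are cut off by the image border or too crowded to judge, using the same rule for both media.
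5. Score every eligible cell in fields chosen without regard to their appearance. Rescore a few fields on another day to check your consistency.
6. For each culture, calculate 100 × positive cells ÷ all scored cells.
7. Plot the four percentages for each medium, and report the difference between the means with a confidence interval. The cultures are your independent replicates.

Describe the result as the share of cells with an unfinished septum at sampling. It does not by itself give a division rate, because slower closure can also raise that share. No additional staining is needed.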